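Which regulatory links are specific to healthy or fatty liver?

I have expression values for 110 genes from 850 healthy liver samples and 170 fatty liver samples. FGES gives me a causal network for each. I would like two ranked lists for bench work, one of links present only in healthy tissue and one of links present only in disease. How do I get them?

Best answer: Simply comparing graphs makes weak shared links look healthy-only. Instead, refit on many resamples and count the fraction containing each link.

For healthy-only links, bootstrap both groups at full size, 850 and 170, and rank by healthy fraction minus disease fraction. Downsampling here usually sacrifices more signal than it removes bias, though some shared links will still rank highly.

For disease-only links, repeatedly draw 170 healthy samples without replacement and subtract their fraction from the disease bootstrap fraction. This preserves power in the disease group and typically matches or improves AUROC.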